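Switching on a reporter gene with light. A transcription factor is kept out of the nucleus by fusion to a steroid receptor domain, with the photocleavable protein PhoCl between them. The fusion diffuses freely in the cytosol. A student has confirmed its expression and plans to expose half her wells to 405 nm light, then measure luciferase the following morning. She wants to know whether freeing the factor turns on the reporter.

A response to photocleavage requires the fragments to come apart. That becomes a problem when tension is expected to separate a load-bearing protein within seconds. PhoCl may fail there, and the AsLOV2-Zdk2 pair with V416L, opened by weak 458 nm pulses, is the better linker. This fusion, however, diffuses freely and has all night to separate, so nothing depends on force hastening release. The student should proceed with PhoCl. She should divide the luciferase signal of lit wells by that of dark wells and compare the ratio with that of a noncleavable fusion treated identically.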